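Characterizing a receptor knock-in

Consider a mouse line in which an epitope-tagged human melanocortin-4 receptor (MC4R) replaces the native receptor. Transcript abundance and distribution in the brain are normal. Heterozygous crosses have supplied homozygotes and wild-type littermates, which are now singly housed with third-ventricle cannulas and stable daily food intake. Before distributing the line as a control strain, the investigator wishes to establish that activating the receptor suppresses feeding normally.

The outcome depends chiefly on dose. A receptor with reduced sensitivity can still produce a full response when agonist is plentiful. For intracerebroventricular α-MSH, about 40 pmol can distinguish human from mouse MC4R, while about 200 pmol can make them look alike. A customary 1–2 nmol exceeds the informative amount 25- to 50-fold.

Begin by selecting the host's own agonist. Here that is α-MSH, since mice lack β-MSH. Compare its concentration-response curves at both receptors in cells with matched expression, preferably by measuring G protein activation directly. An untagged human construct helps reveal whether the tag contributes.

Next, locate the low dose. In the model response = maximum × dose/(dose + ED50), a k-fold potency loss is most visible at √k times the wild-type half-maximal dose, ED50. For k = 14, the calculated gap is 58% of maximum there, but only 6% at fifty times that dose. In practice, titrate wild-type littermates in three- to fivefold steps and take a dose near the smallest that works reliably.

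Pair it with about five times more of the same peptide, which provides a positive control. Reasonable starting conditions are vehicle and 2 µL of α-MSH at 20 and 100 pmol/µL. These rest on sparse evidence, so the pilot takes precedence.

Inject two hours before the dark phase, record intake over five hours, and normalize to each animal's baseline. Evaluate the genotype-by-dose interaction, since significance in one genotype and not the other does not demonstrate a difference.

Impairment at the low dose alone indicates reduced sensitivity. Failure at both doses calls for a potent synthetic agonist, such as melanotan II, and trafficking checks. Unresponsive littermates mean that the low dose must rise, while uniformly maximal responses mean that it must fall. Finally, follow body weight from weaning, because obesity can develop despite normal expression. A single high dose suffices only for detecting complete loss of function.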